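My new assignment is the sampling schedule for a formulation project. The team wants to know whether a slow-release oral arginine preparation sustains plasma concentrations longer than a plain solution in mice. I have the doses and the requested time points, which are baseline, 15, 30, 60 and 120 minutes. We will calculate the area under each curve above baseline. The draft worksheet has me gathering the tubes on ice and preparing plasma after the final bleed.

My baseline tubes would sit for two hours. In mouse blood, that can push plasma arginine beneath 20 µM and ornithine beyond 150 µM, presumably through arginase. Neither chilling nor neat bleeding guarantees protection, and a falsely low baseline would distort every calculated area.

I'll rewrite the worksheet so that every draw goes straight into the centrifuge, with its plasma quick-frozen and kept at −80°C. The evidence is limited and the time course unknown, so I can't back-calculate losses. Any unavoidable hold must first match immediately spun portions of the same blood closely enough for our comparison.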